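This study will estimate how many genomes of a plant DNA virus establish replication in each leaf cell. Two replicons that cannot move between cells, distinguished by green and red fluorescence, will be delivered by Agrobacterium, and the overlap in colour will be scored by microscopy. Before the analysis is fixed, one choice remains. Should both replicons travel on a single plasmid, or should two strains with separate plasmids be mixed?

Neither arrangement guarantees equal contributions. Linked replicons can be strongly skewed even when the same pair is nearly balanced on separate plasmids, and the cause is unknown. Skew reduces colour overlap, so a 50:50 analysis can underestimate founders by up to about half.

Green-only (G), red-only (R) and double-positive (B) cells will therefore be counted separately. Assuming independent Poisson founders, our working estimate will be λ = ln(1 + B/R) + ln(1 + B/G), with the first term divided by λ giving the green share. We will use separate plasmids, confirm that they reach the same cells, and still estimate the share.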